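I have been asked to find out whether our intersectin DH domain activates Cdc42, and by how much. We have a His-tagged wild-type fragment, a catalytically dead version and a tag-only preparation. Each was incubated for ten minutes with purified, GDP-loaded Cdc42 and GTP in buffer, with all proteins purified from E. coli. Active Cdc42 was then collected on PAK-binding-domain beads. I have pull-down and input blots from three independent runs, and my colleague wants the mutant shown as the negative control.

A hasty reading of the pull-down bands would mistake uneven Cdc42 input for a difference in activation, so I need ratios. First, though, can I trust the mutant as a negative control?

In cells, I would hesitate. Active non-muscle myosin II binds Dbl-family GEFs through their DH domains and inhibits them. An overexpressed dead DH domain can raise Cdc42-GTP, apparently by competing for myosin and freeing endogenous GEFs. Results differ among labs, so anyone working in cells should check the mutant against the tag alone.

These reactions, however, contain only purified proteins made in bacteria. There is no myosin to compete for and no endogenous GEF to release. The mutant is a suitable negative control, and I can do the ordinary analysis.

1. I will choose unsaturated exposures and subtract local background, because saturated bands compress real differences.
2. I will confirm that the reactions received equal amounts of the two fragments, so that I am comparing activity at the same dose.
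3. For each reaction, I will divide pulled-down Cdc42 by input Cdc42.
4. I will divide that ratio by the tag-only ratio from the same run. This baseline covers spontaneous nucleotide exchange and background binding to the beads.
5. I will plot all three runs with their mean, and compare wild type with mutant within each run.

If the wild type stands well above the mutant, I will report that the fragment catalyzes exchange on Cdc42. I will describe the size as fold activation at ten minutes, since a single time point does not establish a rate. Blebbistatin and myosin blots would have nothing to test in these tubes. The mutant goes into the figure as the negative control, as requested.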